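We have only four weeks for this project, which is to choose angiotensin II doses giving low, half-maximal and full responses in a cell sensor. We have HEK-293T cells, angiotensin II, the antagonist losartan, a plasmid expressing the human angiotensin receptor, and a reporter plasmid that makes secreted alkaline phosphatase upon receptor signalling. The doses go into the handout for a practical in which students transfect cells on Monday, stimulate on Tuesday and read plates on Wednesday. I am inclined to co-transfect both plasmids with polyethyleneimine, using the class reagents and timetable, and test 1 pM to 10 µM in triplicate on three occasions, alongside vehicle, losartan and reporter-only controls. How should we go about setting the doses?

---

Angiotensin II will not stay at the concentration you add, because peptidases in serum and on cells degrade it overnight. At the lowest doses, receptor binding and uptake may remove an appreciable share too. Both effects can shift the apparent half-maximal dose upwards. That would matter if you wanted a binding constant, but your students need to know what to add on Tuesday to get a given signal on Wednesday. Using their reagents and timetable builds the same losses into your calibration.

The receptors also desensitise and internalise within minutes, while expression from the plasmids is still rising and phosphatase accumulates in the medium. The final reading sums all of this, including any signalling without ligand. Again, the class will have the same time course. Your vehicle wells establish the baseline, and the losartan and reporter-only wells show whether the increase depends on the introduced receptor.

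Transfection efficiency will vary between days, changing the maximum signal and, through spare receptors, possibly the midpoint. Three independent occasions will show roughly how much, and fit within four weeks with one to spare. The range is also generous. An ordinary saturation curve rises from 10% to 90% over about an 81-fold span, and you cover seven orders of magnitude around a response expected in the nanomolar region. Even a tenfold shift should leave both plateaus visible. A twofold shift on the day of the class would put the middle dose at about one third or two thirds of maximum, still clearly between the other two.

Your design matches its purpose, and I am confident that you can go ahead as planned. Subtract the vehicle signal, fit a sigmoid against log concentration for each occasion, and express responses relative to that occasion's maximum. For the handout, choose convenient rounded concentrations at about 10–20% response, at the geometric mean of the three midpoints, and at the lowest dose that sits on the plateau in all three runs.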